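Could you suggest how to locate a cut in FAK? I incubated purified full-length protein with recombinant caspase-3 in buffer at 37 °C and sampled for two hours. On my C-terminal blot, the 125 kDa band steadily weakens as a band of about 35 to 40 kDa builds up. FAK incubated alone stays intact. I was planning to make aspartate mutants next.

Go ahead with the mutants. In stressed cells, this pattern can reflect new transcription of FRNK, a short C-terminal product of the FAK gene, alongside separate loss of FAK. Your tube contains purified proteins and nothing that can transcribe or translate, so the small band must come from the FAK you added. Use its size to shortlist aspartates, change each to alanine, and digest the purified mutants beside wild type. Look for the substitution that prevents the band from forming, then confirm the position by N-terminal sequencing of the wild-type fragment.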